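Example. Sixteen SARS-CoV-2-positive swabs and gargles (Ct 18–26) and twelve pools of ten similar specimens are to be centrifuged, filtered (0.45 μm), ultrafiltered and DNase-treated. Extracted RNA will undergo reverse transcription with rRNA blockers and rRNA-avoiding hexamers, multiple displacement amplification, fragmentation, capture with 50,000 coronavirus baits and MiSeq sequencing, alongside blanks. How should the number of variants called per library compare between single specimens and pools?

A variant call responds to the fraction of reads differing from the reference at a position. A single specimen contributes its consensus mutations and a few minority changes. A pool contains the union of ten such sets, with shared mutations counted once and private ones diluted.

Unequal input could hide some of these. Ct 18–26 spans roughly 250-fold in template. With equal volumes and evenly spread Ct values, the strongest four specimens would supply roughly 45%, 25%, 13% and 7% of viral RNA. Several should therefore clear a threshold of a few percent, although uneven displacement amplification will shift their shares and the weakest will disappear.

Reverse-transcription errors and amplification chimeras could also mimic variants, which blanks would not reveal. However, both library types undergo the same processing, and these viral loads are fairly high. Without real added diversity, pools should give about the same counts as singles at comparable depth.

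Pools should therefore yield more variants per library, though well short of ten times as many, with the extra calls at low or intermediate frequencies. This assumes that minority alleles are called, since consensus-only calling would discard most of the excess.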